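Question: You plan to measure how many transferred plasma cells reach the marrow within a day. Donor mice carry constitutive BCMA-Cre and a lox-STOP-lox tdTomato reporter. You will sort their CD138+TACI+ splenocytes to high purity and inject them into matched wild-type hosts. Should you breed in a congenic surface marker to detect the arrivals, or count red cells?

Model answer: A supposedly specific label inflates counts when unexpected populations share it and enter the measurement. This label is certainly shared. Although adult BCMA expression is confined to antibody-secreting cells, the Cre marks the whole animal, probably owing to transient transcription at the 4- to 8-cell stages. Anyone inferring cell type from a driver must therefore examine expression from pre-implantation through early post-implantation stages.

Here, however, surface staining establishes cell type before transfer. The donor's other red cells are left behind, and the host has none. Colour need only show donor origin, which it does however widely the donor was labelled. Further breeding would add nothing, so count the red cells.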